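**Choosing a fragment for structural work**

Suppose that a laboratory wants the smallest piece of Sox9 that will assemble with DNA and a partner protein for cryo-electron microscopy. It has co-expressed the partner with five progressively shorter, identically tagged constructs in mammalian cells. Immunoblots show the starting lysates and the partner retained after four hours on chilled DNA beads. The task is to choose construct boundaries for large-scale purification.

Selecting the shortest fragment with a strong partner band confuses binding with survival. A deletion may expose a fragment to degradation during the incubation itself, since conventional cocktails leave the proteasome largely uninhibited. A fragment that would work well once purified may thus be rejected.

Before setting boundaries, repeat the series with the usual inhibitors plus fresh MG-132 at 20 µg/mL in all lysates and binding buffers. Blot whole reactions, with their beads, and calculate:

Survival = final signal / starting signal.

Shorten binding or revise the inhibitors until survival approaches one for every fragment and the partner. Support for this treatment is narrow, coming from truncated Oct4, and a parallel DMSO control shows whether Sox9 needs it.

Use a DNA site whose arrangement supports the complex, and allow for each fragment's effect on partner abundance:

Corrected recovery = (bound partner / input partner) − (the same ratio without bait).

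Choose the smallest fragment that retains good corrected recovery at comparable bait recovery. Later assembly from purified components is unlikely to require MG-132.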